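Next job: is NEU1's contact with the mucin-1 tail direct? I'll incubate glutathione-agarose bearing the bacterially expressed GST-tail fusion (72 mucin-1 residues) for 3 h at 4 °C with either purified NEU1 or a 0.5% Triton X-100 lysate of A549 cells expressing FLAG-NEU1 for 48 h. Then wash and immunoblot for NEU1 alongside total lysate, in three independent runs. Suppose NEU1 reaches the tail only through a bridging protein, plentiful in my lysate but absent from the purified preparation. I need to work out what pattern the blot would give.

The tail on the beads can retain NEU1 only if the bridging protein is there to link them. The lysate supplies plenty of it, and 0.5% Triton X-100 at 4 °C is mild enough to preserve many such complexes, so the bridge and FLAG-NEU1 should stay on the beads through the washes. Purified NEU1 has no bridge and no affinity of its own for the tail, so it will wash away. Total lysate contains NEU1 regardless of binding. In all three runs, I should therefore see a NEU1 band in total lysate, a band in the lysate pull-down, and no band above background in the purified NEU1 pull-down.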